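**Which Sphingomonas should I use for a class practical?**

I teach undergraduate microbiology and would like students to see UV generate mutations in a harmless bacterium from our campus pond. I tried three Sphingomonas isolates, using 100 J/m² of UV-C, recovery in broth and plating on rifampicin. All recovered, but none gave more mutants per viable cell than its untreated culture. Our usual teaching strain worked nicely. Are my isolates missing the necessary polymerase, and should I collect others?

**Best answer**

Hold on to them and try much less UV. You only see mutations in cells that live through the treatment. If almost everything dies, the remaining cells can refill the tube without a single induced mutant among them. Your teaching strain may just withstand more, and extra replicates would not solve that.

In pseudomonads, an apparently absent response can become a rise of severalfold or even dozens of times at around 5 J/m². Sensitivity does not imply missing machinery either, since strains with several operons for the error-prone polymerase Pol V can be easily killed. The evidence is narrow and the mechanism unconfirmed, so here is how to find out whether it applies to your genus.

Start several independent cultures of each isolate. At mid-exponential phase, split each into portions receiving 0, 2, 5, 10, 20 and 100 J/m². Use one medium, cell density and depth throughout so that shielding stays constant. Put control strains with and without Pol V through the same exposures, as a small response is possible without it.

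Straight afterwards, take viable counts from those very suspensions and compare them with the zero-dose portion. Irradiating cells on agar may give a different survival figure.

Let the remainder regrow overnight in the dark, then plate with and without rifampicin. After correcting for dilution, calculate:

Mutant frequency = resistant cells / viable cells

Induction = median frequency at a dose / median frequency without UV

Compare doses with the untreated group using a rank-based test, adjusting for multiple comparisons. Should 2 J/m² work best or remain very lethal, try smaller doses. Should nothing die, check the lamp and shielding before going higher.

Choose an isolate and dose with reliable induction, and note survival beside them. Your present results are inconclusive. Say "not detected" only after low doses with good survival also fail, and credit a particular polymerase only with genetic evidence, such as deletion and complementation.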